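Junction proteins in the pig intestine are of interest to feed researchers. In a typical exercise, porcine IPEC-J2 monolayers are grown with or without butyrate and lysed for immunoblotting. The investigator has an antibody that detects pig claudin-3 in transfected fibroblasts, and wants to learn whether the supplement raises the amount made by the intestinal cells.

The usual first move is to measure whatever aligns with the fibroblast band. However, a native claudin may remain in SDS-resistant complexes and run at several times its predicted mass. Many run as monomers, so the position must be tested in these cells. Probe an uncut membrane covering about 15 to 250 kDa, with a non-silencing control and two independent knockdowns grown to equal confluence. Quantify the bands that both knockdowns diminish, regardless of size. The transfected lane establishes only that the antibody recognizes the protein.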